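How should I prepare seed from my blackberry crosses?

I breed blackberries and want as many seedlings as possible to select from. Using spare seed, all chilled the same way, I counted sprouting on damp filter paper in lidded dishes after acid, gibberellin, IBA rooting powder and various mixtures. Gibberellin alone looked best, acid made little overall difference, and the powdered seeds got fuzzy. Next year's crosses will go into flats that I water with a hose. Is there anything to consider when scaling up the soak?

Try the whole combination in your flats before giving up the acid or the powder. Each blackberry pip has a stony wall, and with such seed the winner on paper can lose in soil. Hosing may carry gibberellin off unless scarification has let it inside, and powder that molds under a lid may be harmless in mix that dries. Those explanations are unproven, and the reversal is known from one unrelated shrub, so check with your spare seed.

Make six batches of roughly 70, all chilled as usual. Leave one plain, give three a single agent each, give one acid and gibberellin, and give one everything. Take hormone doses from your dishes, but work out an acid time specifically for blackberry. Wearing goggles and suitable gloves, scarify, neutralize, rinse and dry. Then soak, dry and finally powder.

Water as you normally would, and keep counting for two months at least. Compare living seedlings per seed sown by binomial regression, and give your crosses whatever wins in the flats.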